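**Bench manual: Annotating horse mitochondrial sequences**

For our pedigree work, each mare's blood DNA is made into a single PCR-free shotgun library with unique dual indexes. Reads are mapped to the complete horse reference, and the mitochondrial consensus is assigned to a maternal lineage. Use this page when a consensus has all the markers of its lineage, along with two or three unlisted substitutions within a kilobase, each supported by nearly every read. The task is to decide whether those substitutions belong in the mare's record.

A hasty verdict that this stretch came from another horse would discard well-supported variants. That concern applies to genomes joined from separately amplified fragments, where tubes can be exchanged and even the majority can come from the wrong animal. Such conflicts require retesting both sides from the original DNA. Here, one shotgun library supplies every position, so no region was handled separately, and ordinary variant review is sufficient.

1. Inspect base quality and support on both strands, because sequencing artifacts often favor one strand or the ends of reads.
2. Check depth and mapping quality across the stretch, since misplaced reads can produce neighboring false calls.
3. Compare unrelated mares from the run, because the same unusual calls in many animals may indicate a systematic error.
4. Enter substitutions that pass as private variants, and keep the lineage assignment. All expected markers are present, and real mutations sometimes lie close together.
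5. Release the record without re-amplifying other regions, since there are no separate fragments whose origins need comparing.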